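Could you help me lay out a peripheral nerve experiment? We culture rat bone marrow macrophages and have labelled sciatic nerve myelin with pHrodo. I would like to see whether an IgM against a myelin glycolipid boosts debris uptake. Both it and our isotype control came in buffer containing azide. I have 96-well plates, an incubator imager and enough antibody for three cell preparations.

Build the plate around three arms: your IgM (T), isotype (C) and buffer alone (V), each with macrophages and myelin. Buffer is the essential baseline. A control IgM can lower day-long uptake, making an ineffective antibody seem active. That observation comes from one laboratory's microglial work, so let C/V tell you whether it applies to your cells.

1. Exchange both antibodies into the same azide-free buffer, and use that as vehicle.
2. Dose each at 20 and 80 µg/mL, supplying complement with 0.5% unheated serum.
3. Collect images at two-hour intervals for 24 hours and integrate the background-corrected signal.
4. Obtain T/V, C/V and T/C for each preparation at each dose. Derive confidence intervals from their logarithms, and present all three.
5. Conclude that uptake is boosted only when the lower limit for T/V exceeds 1. Attribute the boost specifically to your antibody when T/C also meets that standard. Success against isotype alone leaves the question open.

If the isotype shifts uptake away from buffer, run a different nonbinding IgM next.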